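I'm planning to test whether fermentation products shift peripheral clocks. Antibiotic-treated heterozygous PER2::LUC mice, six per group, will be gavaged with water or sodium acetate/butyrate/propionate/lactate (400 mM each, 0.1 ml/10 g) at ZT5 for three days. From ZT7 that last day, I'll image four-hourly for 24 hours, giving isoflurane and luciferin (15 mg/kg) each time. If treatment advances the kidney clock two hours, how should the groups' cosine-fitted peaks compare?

I first wonder whether the light could shift independently of the kidney's clock, given that there is only one reporter. PER2::LUC is a fusion protein made from the native Per2 locus, so it follows a core clock component, and one copy is enough. Light output also depends on luciferin delivery, ATP and oxygen, which a gavage might briefly disturb. To fake or cancel a two-hour shift, though, that disturbance would have to be a substantial fraction of the rhythm's amplitude. These acids are cleared quickly, so I'd expect any direct effect mainly at ZT7, near the trough, with little pull on the fitted peak.

I also consider the repeated isoflurane and handling. They may nudge the phase, but both groups get them on the same schedule, so they should largely cancel. Four-hour spacing doesn't trouble me either, because the cosine fit estimates phase from all the points together.

I'd therefore expect the treated kidneys' fitted peak to come about two hours earlier than the water group's, for example ZT15 if controls peak at ZT17. With a between-mouse scatter of roughly an hour, six per group should show that difference.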